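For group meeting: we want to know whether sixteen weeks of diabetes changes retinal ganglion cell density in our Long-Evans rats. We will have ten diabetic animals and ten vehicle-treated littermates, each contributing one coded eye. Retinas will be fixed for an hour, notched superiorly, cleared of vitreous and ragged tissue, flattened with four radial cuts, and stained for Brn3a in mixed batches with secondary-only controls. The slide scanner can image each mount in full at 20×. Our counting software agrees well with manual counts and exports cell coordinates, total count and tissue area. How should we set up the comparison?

We can expect roughly 80,000 ganglion cells over about 55 square millimetres, so counting noise is negligible. If animals vary by around 8%, ten per group should detect a difference of about 10%. A diabetic effect might be only 10 to 20%, which makes any bias of 5% worth attention. Coding, mixed batches and validated software already deal reasonably with observer and staining effects.

Dividing total count by tissue area is tempting, but what did we remove with the ragged tissue? It will mostly be peripheral retina, where density is several times lower than at the central peak. If we trim a tenth of the area at half the average density, the count falls by 5% while density rises by nearly 6%, without any biological change. Random trimming adds noise, and if diabetic retinas tear more readily, it could conceal a real loss. We don't know that they will, but coding cannot prevent it, and scanning the entire mount cannot recover discarded tissue. Switching to total count would simply reverse the bias.

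The radial cuts matter less because they mostly separate tissue without removing it. Smaller diabetic eyes could raise density, though probably by only a few percent, and the exported areas will give us a rough indication. Brn3a can also fade in stressed, living neurons, so our conclusion will concern Brn3a-positive cells.

We will keep the bench protocol and use the coordinates to compare the same territory in every eye. Before decoding, we will define a ring about 0.5 to 3 mm from the optic disc, inside the trimmed edge of every mount, and divide its cell count by the intact tissue area within it, weighting the four notch-oriented quadrants equally. That gives one primary value per rat, compared with litter as a block and reported with a 95% interval. Whole-mount count and area will be secondary.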